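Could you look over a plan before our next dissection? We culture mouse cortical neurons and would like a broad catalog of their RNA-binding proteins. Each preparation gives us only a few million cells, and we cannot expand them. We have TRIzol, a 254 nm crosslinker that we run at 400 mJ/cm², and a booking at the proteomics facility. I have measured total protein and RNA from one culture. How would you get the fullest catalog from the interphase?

Most people would irradiate the neurons and pool more dissections if the yield disappointed. Change the crosslinker first. UV probably attaches only a small share of bound protein, and gentle formaldehyde fixation recovers far more from the same cells.

1. Apply 0.1% formaldehyde in PBS for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes.
2. Lyse in 1 mL TRIzol, add 200 µL chloroform, spin, and retain the interphase. Do three separations altogether.
3. Precipitate with methanol, dissolve in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS, and heat for 20 minutes at 95 °C.
4. Cool, add 2 µg RNase A/T1 for two hours at 37 °C, then another 2 µg overnight.
5. Repartition and precipitate the organic phase.

This recipe comes from HEK293T cells at higher input, so pilot it beside UV, uncrosslinked and no-RNase samples. SRSF1 should appear only after digestion, and actin and histone H3 should stay out. Because fixation also catches indirect partners, verify key binders with UV.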